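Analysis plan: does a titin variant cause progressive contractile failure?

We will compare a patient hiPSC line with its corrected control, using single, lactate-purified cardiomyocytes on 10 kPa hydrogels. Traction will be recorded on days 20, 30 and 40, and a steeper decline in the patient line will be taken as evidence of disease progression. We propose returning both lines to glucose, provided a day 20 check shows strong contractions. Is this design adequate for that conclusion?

The day 20 check is insufficient. Such cells can be larger and stronger after returning to glucose, only to weaken and leave the dataset sooner than cells held in glucose-free lactate. A decline related to medium could obscure the variant's effect, or be mistaken for it if the lines respond differently. Because results are inconsistent across labs, we will test this locally.

Before the main study, each line will be split between both media, with about 100 cells per condition followed to day 40 at 1 Hz pacing. Any lactate advantage will be confirmed in another batch of each line.

The primary outcome will be each cell's log ratio of day 40 to day 20 force, compared between lines with batch accounted for. We will also report geometric mean force, measurable counts, and separate tallies of detached and non-beating cells. Dropout will not be scored as death, and a final live/dead stain will assess the remaining cells.

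Both lines will share one medium. We will use lactate if it better preserves force and retention in both, retain glucose if it is no worse, and defer any claim of progression until this comparison is complete.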